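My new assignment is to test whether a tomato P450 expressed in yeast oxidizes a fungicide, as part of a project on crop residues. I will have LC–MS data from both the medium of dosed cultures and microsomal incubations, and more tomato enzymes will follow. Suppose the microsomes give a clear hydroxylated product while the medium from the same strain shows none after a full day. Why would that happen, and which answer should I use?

First I must check that the microsomal peak is absent from both empty-vector and no-NADPH reactions. If it is, the enzyme oxidizes the fungicide, and the blank medium does not cancel that finding.

This pattern is known for yeast expressing certain maize P450s with nicosulfuron. Even there, the reason is unsettled. The compound may enter the cells poorly, it may break down in the medium, or its product may stay inside the cells. I cannot assume any of those for my fungicide. Incubating it in cell-free medium and analyzing an extract of the cell pellet would help me examine the last two.

Nor should I decide that microsomes always win. Certain wheat P450s show the opposite pattern with pinoxaden and clodinafop. For any new compound without a microsomal positive control, I will follow a blank with 24-hour feeding against empty vector.

For this fungicide, provided the controls are clean, I will call the enzyme active and screen the remaining tomato candidates in microsomes, using it as my positive control.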